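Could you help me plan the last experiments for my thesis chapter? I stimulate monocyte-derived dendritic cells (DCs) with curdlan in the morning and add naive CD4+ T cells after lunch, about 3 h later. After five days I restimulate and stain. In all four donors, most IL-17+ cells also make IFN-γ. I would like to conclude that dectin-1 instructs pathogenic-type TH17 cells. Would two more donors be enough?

Spend those cells on varying the priming time, because it could reverse your conclusion. Dectin-1 takes many hours to induce the integrin αvβ8 that activates TGF-β, which restrains IFN-γ co-production. Your T cells probably start responding without it, and extra donors would repeat that bias.

Split each donor's DCs into unstimulated, 3 h and 48 h groups. Measure active TGF-β with reporter cells at several times, including T cell addition, then co-culture 1:1 for five days and restimulate. Give extra 3 h wells active TGF-β1 at 20 ng/ml, and extra 48 h wells a TGF-β receptor II blocking antibody at 5 µg/ml.

Report total IL-17+ frequency alongside double-positive cells divided by all IL-17+ cells. If timing is responsible, either long priming or added TGF-β1 should cut that fraction to roughly a fifth, while blockade should restore a majority. These expectations rest on limited evidence, so let your controls decide.

For now, write that DCs primed for 3 h induced mainly IFN-γ+ TH17 cells, possibly because co-culture preceded TGF-β activation.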